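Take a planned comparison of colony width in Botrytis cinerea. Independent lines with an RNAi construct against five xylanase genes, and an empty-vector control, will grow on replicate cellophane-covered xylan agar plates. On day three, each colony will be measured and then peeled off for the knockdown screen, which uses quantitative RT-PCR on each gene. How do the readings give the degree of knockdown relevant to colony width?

Each PCR cycle ideally doubles the product, so starting RNA is proportional to 2^(−Cq), where Cq is the quantification cycle. Subtracting the reference genes' mean Cq, then the control's corresponding difference, gives ΔΔCq and relative expression 2^(−ΔΔCq). This ratio describes the condition and age sampled. Carrying it elsewhere can fail: two of five B. cinerea xylanase genes silenced in tomato extract exceed wild-type levels in tomato leaves. Here the RNA comes from the very colonies just measured, so nothing is carried elsewhere. Use each gene's ratio directly and compare the widths as planned.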